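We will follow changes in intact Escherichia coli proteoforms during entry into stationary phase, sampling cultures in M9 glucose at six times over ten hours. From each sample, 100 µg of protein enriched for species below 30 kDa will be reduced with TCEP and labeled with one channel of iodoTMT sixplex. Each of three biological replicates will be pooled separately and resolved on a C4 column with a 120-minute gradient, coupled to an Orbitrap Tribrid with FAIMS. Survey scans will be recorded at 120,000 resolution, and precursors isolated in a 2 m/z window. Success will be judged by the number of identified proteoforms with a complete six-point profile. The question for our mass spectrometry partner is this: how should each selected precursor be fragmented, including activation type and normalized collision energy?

A proteoform only counts if we get both sequence fragments and all six reporters, so we should ask whether one activation can supply them. The obvious choice is the peptide setting, HCD at a normalized energy of around 35 to 40.

Our precursor, however, is a long, highly charged chain carrying tags only on its cysteines, which are usually few in E. coli proteins. When it collides with gas, it has many backbone bonds that can break before a tag does. Moderate energy gives large, informative fragments, mostly with their tags still intact. Releasing reporters efficiently takes much harder activation, which breaks those fragments again into small and internal pieces that identify the proteoform poorly. A middle setting risks losing the weakest channels, precisely where a changing profile needs them.

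Would stepped HCD solve this? It divides one ion population among energies and records everything together, so only part of it generates strong reporters. ETD gives useful sequence coverage but does not efficiently produce the six standard reporters. MS3 would draw on signal already divided among many fragments, and although it reduces interference, FAIMS and the narrow window already help with that. Proteins without cysteine will go unquantified whatever we choose, so they do not affect this decision.

Separate scans let us optimize each job. They cost cycle time, but we have a 120-minute gradient and a mixture restricted in mass, and extra identifications without complete profiles earn us nothing.

We should therefore acquire two consecutive Orbitrap MS2 scans of each precursor, using HCD at about 80% normalized energy for quantification, with the range covering m/z 126 to 131, and ion trap CID at about 25% for identification. I am confident about separating the scans and less sure of the exact energies, so we should check reporter yield at HCD 60, 80 and 100 on one pooled aliquot.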